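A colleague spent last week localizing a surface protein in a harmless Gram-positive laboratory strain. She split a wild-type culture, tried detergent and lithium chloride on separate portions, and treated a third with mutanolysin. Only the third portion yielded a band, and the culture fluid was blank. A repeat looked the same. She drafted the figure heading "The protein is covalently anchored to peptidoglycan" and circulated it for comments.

The fractionation is reproducible, but the heading goes beyond it. Strong non-covalent binding or entrapment can produce this exact figure, even in a sortase-free cell. Further repeats cannot separate those explanations from anchoring, and too little is known to dismiss them as rare.

The main omission is a strain that cannot anchor the protein. She should add one lacking its full set of sortases, or one with an altered sorting motif, plus a target knockout to validate the band. Every strain needs medium, buffer-only, detergent, salt and digest lanes representing equal quantities of cells. A known non-covalent binder should serve as the extraction control.

She should then look for protein gained in the mutant's medium or washes, without requiring the digest band to vanish. That gain would support a heading about sortase- or motif-dependent anchoring. If there is none, she should examine purified walls after boiling in SDS or identify the linked peptide by mass spectrometry, which shows the bond directly.

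Meanwhile, the heading should read "The protein is tightly associated with the cell wall."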